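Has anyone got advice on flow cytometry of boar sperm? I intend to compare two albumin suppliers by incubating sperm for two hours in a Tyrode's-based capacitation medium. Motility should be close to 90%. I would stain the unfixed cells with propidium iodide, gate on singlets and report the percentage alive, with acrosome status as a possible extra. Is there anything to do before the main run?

First check viability against motility in your own medium. Highly motile stallion sperm in Hanks' solution with lactate, pyruvate and albumin come out about 20–30 percentage points less viable than motile when stained this way, probably because live cells aggregate and miss the singlet gate. Whether that extends to boar sperm in Tyrode's is unsettled. If it does, you would undercount survivors and could misjudge the suppliers.

Take a strongly motile control, measure both percentages at the same time, and examine a drop for aggregates. If viability clearly trails motility, the first thing to try is the preparation that brings the stallion figures within a few points:

1. Incubate one million sperm for 30 minutes, dark and at room temperature, in 1 mL of Dulbecco's phosphate-buffered saline (DPBS) with calcium, magnesium and 1 µL of LIVE/DEAD fixable red stock (one vial per 50 µL DMSO).
2. Fix using 2% paraformaldehyde. Centrifuge to wash in calcium- and magnesium-free DPBS plus 2 mg/mL bovine serum albumin. Do this promptly, as a day in dye and fixative raises acrosome reaction readings in stallion samples.
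3. Treat with 200 µL of 1% Triton X for 10 minutes and wash it out.
4. Suspend in 133 µL of Accumax dissociation solution with 10 µL of FITC-PSA, an acrosome stain, for 10 minutes. Titrate around the nominal final 37.5 µg/mL.
5. Run after adding another 200 µL of Accumax. Weak red fluorescence marks cells that were intact. Define acrosome loss with untreated sperm and sperm given the calcium ionophore A23187.

Adopt this if it closes your gap. If it doesn't, go over the staining, settings and motility scoring. Should your initial control show no gap but plenty of aggregates, run both methods before choosing. With no gap and few aggregates, stay with propidium iodide.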